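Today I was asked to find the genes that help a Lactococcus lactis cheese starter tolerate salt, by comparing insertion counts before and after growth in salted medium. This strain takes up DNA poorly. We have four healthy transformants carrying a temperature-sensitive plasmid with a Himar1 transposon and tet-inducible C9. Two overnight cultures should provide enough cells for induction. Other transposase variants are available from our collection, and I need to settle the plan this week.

The deciding question is how active an enzyme this strain can carry through those two overnights. With such a brief expansion on a temperature-sensitive plasmid, C9 is my first choice. It has roughly 50 times wild-type activity in E. coli, against 20 for E137K. Weakening it or adding a riboswitch now could cost insertions and cloning time.

Still, four colonies don't prove stability. If leaky transposition removes a fraction p of useful cells each generation, relative yield after g generations is (1 − p)^g. Success in other hosts can't tell me p in this starter.

1. I'll passage the transformants uninduced, under selection and at the permissive temperature, for at least the full production time. Empty-vector, transposon-only and transposase-only strains will run alongside.

2. If C9 holds up, I'll keep it. If only the complete construct declines, I'll move to E137K with glutamine at 131 and add a theophylline riboswitch to the tet control, the arrangement that survives passage in Chlamydia. I would repeat the passage test and try the two inducers separately and together. Q131R alone and wild type are further fallbacks.

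3. I'll expand independent transformants, save uninduced samples, and induce the rest. Cutting induction short could reduce transposition. Then I'll shift to the restrictive temperature to lose the plasmid while selecting for the transposon.

4. I'll sequence both sets of samples and count unique transposon-chromosome junctions, discarding plasmid reads. A site that recurs in only one lineage, especially before induction, suggests an early clone. Recurrence across lineages suggests a hotspot.

5. I'll combine separate inductions until new sites level off, making sure I have enough reads to see rare ones.

That pool can go into the salt comparison. If we later lengthen the expansion, I'll retest, because surviving two overnights says little about surviving weeks.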